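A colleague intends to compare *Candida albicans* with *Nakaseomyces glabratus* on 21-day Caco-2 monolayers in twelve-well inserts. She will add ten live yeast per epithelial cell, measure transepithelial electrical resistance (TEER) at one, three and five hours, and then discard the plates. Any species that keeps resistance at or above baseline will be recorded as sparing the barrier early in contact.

As written, this plan will clear both species. Each raises TEER for roughly six hours, yet at this dose *C. albicans* is meanwhile opening gaps in ZO-1 and depleting membrane ZO-1 and occludin. All three readings fall inside that period.

The main revision is to measure dye passage and run longer. She should put 1 mg/mL Lucifer Yellow in the upper chamber and read the lower one (425 nm excitation, 540 nm emission) from time zero to seven hours or beyond. Each fluorescence gain is then expressed as a percentage of the gain under yeast-free monolayers. A value reliably over 100 shows leakage, and this will distinguish the two species.

Since the leak only becomes clear near seven hours, her question about early contact also needs ZO-1 staining at two hours and membrane blots for both proteins at two, four and six. A parallel death assay will show whether dying cells could account for escaping dye.

She should go ahead with these additions, and call a species barrier-sparing only if both flux and junctions match the controls.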